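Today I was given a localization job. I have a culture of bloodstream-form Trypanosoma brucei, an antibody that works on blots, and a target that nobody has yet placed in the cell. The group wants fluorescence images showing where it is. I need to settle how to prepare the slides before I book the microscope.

Above all, I must chill and wash the cells in ice-cold, glucose-containing buffer before fixing them at 0°C, in 3% formaldehyde for 10 minutes. My target could sit under the variant surface glycoprotein coat. Fixing at 37°C sounds gentler, but it apparently links that coat into a layer antibodies cannot cross, and Triton won't reopen it. I could get blank images of a protein that is present. The effect is documented for very few targets, so I'll fix a portion warm to see whether mine behaves this way.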